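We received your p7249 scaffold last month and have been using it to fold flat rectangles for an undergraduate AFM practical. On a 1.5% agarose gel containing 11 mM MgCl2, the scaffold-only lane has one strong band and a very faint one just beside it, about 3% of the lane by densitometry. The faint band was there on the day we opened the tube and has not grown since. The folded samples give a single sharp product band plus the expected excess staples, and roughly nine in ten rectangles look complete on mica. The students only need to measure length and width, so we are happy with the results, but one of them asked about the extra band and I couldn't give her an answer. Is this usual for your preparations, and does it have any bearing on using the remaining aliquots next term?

Yes, a faint companion band at that level is normal for M13-derived scaffolds such as p7249, and it is no reason to avoid the remaining aliquots. It is most likely linear scaffold, although a gel alone cannot prove that. It hasn't grown, and your sharp product band and roughly 90% complete rectangles show that the material is working well.

You can tell your student that the scaffold is a circle of single-stranded DNA, and a few molecules get broken once during preparation. A single break opens the circle into a strand of the same length, which moves through the gel at a slightly different speed because of its shape. Those strands can often still fold, since the staples hold the pieces of the rectangle in place.

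For next term:

1. Keep the aliquots at −20 °C, ideally sized for one class each to avoid repeated thawing.
2. Do one test fold a week or two beforehand, and run it beside the scaffold for comparison with this term's gel.
3. Replace an aliquot only if the faint band has grown markedly, a smear has appeared below it, or folding has worsened.

This term's gel image would also make a nice handout on how DNA shape affects migration.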